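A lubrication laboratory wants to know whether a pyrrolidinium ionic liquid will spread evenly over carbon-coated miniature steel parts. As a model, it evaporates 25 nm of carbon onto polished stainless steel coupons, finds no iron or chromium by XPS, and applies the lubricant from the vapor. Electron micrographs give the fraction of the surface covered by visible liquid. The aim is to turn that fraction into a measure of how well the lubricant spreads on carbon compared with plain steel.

A micrograph adds up liquid on every surface present when it is taken. Let x be the area fraction that has lost its carbon, C the liquid coverage on intact carbon, and S the coverage on opened areas. The measured coverage is

A = (1 − x)C + xS, so A − C = x(S − C).

XPS showed that x was near zero before lubrication. However, ionic liquids can lift or push aside thin evaporated carbon, so x may grow with dose. One value of A cannot separate the unknowns, and more coupons would repeat the same bias. The way to obtain C is to verify, after deposition, that the coating is still whole.

This first requires a dose scale. The cube root of the volume per ion pair gives a monolayer height, h = [M/(N_A ρ)]^(1/3), from molar mass M, Avogadro's constant N_A, and density ρ. Apply 25, 50, 100, 150, and 200 monolayers to coated and separate plain coupons, saving an undosed one of each.

Next, locate the dose where x departs from zero. Imidazolium liquids can open 20 nm of carbon on indium tin oxide by roughly 100–200 monolayers, but that guidance rests mostly on qualitative images. This lubricant on steel might do so earlier, later, or never. Search gaps and pinholes by SEM at 20,000–100,000× for the plain coupon's texture, drawn-back carbon, and very small droplets amid large ones. Test suspect patches for AFM steps around 25 nm. Renewed metal peaks in XPS corroborate an opening, although their absence proves little under liquid.

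Then measure A on both surfaces at a shared dose below any damage, avoiding coating borders, which liquid can undercut. There, A on the coated coupon equals C. If every coupon is damaged, report coverage of an altered surface and repeat with less lubricant.

Finally, compare roughness and review all doses before explaining the difference, since visible droplets may stand on a thin wetting layer.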